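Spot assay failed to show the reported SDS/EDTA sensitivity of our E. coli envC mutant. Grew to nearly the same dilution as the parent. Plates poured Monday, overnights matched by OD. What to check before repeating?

Check the plates first, because the likeliest problem is that they were too mild. EDTA works by stripping the magnesium and calcium that stabilize the outer membrane, so its effective dose shifts with the medium, agar and water. Compare your recipe with the published one, including salt and incubation temperature, recheck the stock calculations, and make sure no magnesium or calcium was added. Salt matters because envC defects are generally stronger at low osmolarity.

Before pouring more, look at both strains in exponential phase under phase contrast. An envC mutant should show obvious chains and elongated cells. If it does, concentrate on the assay. If it looks like the parent, suspect a mix-up or a suppressor, restreak from the earliest frozen stock, and check the locus by PCR with flanking primers. Keep in mind that a resistance cassette can be close to the gene's size, so include a junction reaction if yours is a replacement.

For the repeat, pour a small series around the published condition. Hold SDS at the reported level and use half, one, two and four times the EDTA. Without a clear recipe, I would start with 0.5% SDS and 0, 0.25, 0.5 and 1 mM EDTA. Add both from fresh stocks, with the EDTA at pH 8, to agar cooled to about 55 °C, mix thoroughly without foaming, and use the plates the next day.

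Grow three colonies of each strain to an OD600 of about 0.4, match them, and spot 5 µL of six tenfold dilutions, including a plain plate. Score each strain against its own plain plate, since chains give fewer colonies per OD unit. Photograph at about 16 hours, before slow growers catch up. A known sensitive strain, such as a tolC or surA mutant, is a useful control: if it grows, the plates are at fault.

If a verified mutant still matches the parent at doses that begin to inhibit both, move the allele into a fresh parent by P1 transduction, or rebuild it, then freeze and retest promptly. Cell separation defects can weaken within a few passages, even when short chains remain and sequencing shows no suppressor. That may not hold for envC, so compare the fresh and old strains side by side, scoring sensitivity and the longest chains separately.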